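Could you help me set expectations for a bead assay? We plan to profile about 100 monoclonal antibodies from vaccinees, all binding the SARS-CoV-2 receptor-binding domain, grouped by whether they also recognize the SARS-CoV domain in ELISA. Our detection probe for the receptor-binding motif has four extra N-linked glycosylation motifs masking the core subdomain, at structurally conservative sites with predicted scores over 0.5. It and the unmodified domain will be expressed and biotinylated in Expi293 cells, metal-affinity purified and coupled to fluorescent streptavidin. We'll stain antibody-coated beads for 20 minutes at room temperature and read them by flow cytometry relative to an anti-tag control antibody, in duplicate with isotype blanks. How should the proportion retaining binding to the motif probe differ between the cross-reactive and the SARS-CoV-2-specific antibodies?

The core is much better conserved between these viruses than the receptor-binding motif, so cross-reactive antibodies mostly target the surface you are masking, while specific antibodies more often target the motif.

The sugars could erase that contrast if they misfolded the probe or covered the motif, but conservative core sites and mammalian secretion make wholesale failure unlikely, and it would be obvious as lost binding across both groups. Shielding at the boundary or incomplete masking might misassign a few antibodies, too few to overturn the trend among about 100.

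Expect a clearly higher proportion of SARS-CoV-2-specific antibodies to retain binding, probably a majority, compared with a minority of the cross-reactive ones.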